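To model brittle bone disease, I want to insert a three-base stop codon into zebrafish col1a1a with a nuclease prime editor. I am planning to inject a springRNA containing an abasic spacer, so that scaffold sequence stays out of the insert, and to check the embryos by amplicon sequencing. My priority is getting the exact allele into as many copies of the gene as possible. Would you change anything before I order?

Yes, switch to a pegRNA with a short homology arm. It gives several times more exact insertions than a springRNA, likely by pairing with the target to align the second junction. Your spacer would reduce scaffold insertions with no measurable increase in exact stops, so the edited reads would look better without giving you more of your allele. Compare the pegRNA with a matched springRNA in about ten individual embryos each, scoring exact reads over all reads. Order it with a 13–14 nt arm and a 10–13 nt primer-binding site.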